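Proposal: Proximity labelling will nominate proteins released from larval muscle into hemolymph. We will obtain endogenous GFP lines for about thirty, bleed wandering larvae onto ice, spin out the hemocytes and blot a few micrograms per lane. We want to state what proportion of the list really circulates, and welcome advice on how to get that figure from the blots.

Review: This aim turns a count of detections into a count of things present. Those agree only if nearly everything present gets detected, since each miss otherwise passes for an absence. A muscle protein may circulate yet leave an empty lane, probably because its tag is removed or interferes with export. Simply dividing bands by thirty would undersell the labelling, perhaps twofold or more.

I recommend calibrating the blot with five or more independently established hemolymph proteins carrying similar endogenous tags. Include scarce and processed ones of various sizes. For panel and candidates alike, accept only a reproducible band of the expected size that is absent from untagged larvae and exceeds the leakage seen with intracellular GFP.

Report the two detection rates together, with a 95% Wilson interval for the panel, which will be wide. Similar rates are compatible with a largely correct list. Describe each blank as inconclusive, however high its transcript level.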